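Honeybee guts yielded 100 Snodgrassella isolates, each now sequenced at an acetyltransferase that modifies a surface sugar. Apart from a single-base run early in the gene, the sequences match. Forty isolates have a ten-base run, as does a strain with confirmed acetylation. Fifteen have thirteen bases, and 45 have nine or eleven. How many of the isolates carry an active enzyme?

The natural first move is to count intact reading frames, giving 55. But the run is itself translated. When slippage adds three bases, the enzyme gains a residue, and that alone can inactivate it, although how commonly is unknown. Proven activity therefore carries over only to the 40 identical copies. The 45 frameshifts are OFF, and the 15 longer copies remain unresolved. Predict between 40 and 40 + 15 = 55 active isolates until several independent thirteen-base isolates have been assayed for acetylation beside active and frameshifted controls.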